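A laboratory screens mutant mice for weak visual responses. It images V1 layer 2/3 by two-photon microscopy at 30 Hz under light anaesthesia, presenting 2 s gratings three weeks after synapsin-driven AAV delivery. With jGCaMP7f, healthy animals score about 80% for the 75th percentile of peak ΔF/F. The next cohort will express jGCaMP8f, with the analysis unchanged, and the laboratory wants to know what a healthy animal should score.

**What score should it expect?** It should expect roughly 80% × 0.4 = 32%. The multiplier would be about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s.

**Why not scale by single-spike sensitivity?** All three beat jGCaMP7f for single spikes, but gratings evoke trains. Fast decay probably limits build-up, and frames 33 ms apart miss brief peaks. Scaling upward would make healthy jGCaMP8f mice look impaired.

**When does the multiplier apply?** It applies only with a matching stimulus, frame rate and preparation. It is approximate, so set cutoffs from healthy jGCaMP8f controls.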